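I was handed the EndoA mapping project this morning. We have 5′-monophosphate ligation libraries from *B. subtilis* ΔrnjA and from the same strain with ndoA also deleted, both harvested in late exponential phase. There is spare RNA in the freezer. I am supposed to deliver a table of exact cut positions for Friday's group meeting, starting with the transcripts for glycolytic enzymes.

I could list the peaks that vanish without ndoA, but what would I be listing? EndoA leaves 5′-hydroxyls, which our ligation cannot capture. In cells without RNase J1, something unidentified takes off two nucleotides and leaves a monophosphate. So I expect the first nucleotide after the cut, +1, to be nearly empty, with the peak at +3. The deletion control won't expose that error, because shifted ends depend on EndoA too.

I'll put each provisional cut 2 nt upstream of its first peak, minding the strand, and look for the recognition motif. Trimming can repeat, so a second peak at +5 doesn't automatically earn its own row.

The shift holds at many EndoA sites, but I still need to check ours. The spare RNA can go into end-enriched libraries with cDNA circularization, which should reveal +1 regardless of phosphorylation. I also want 3′ ends from the strain lacking all four known 3′ exonucleases, dephosphorylated before ligation. If those stop immediately before my proposed +1, I'll mark the site as supported.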